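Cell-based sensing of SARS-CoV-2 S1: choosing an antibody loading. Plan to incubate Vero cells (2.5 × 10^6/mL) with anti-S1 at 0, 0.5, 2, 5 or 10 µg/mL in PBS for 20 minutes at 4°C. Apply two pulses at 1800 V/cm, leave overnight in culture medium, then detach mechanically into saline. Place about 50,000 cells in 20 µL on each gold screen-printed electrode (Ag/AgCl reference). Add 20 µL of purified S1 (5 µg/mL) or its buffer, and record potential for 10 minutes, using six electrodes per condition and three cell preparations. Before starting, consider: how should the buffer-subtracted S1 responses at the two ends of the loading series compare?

The ends of the series are cells pulsed without antibody and cells pulsed with 10 µg/mL. The sensor depends on S1 binding to membrane-associated antibody and changing the cells' electrical behaviour, so the comparison turns on whether the first group has another route to a similar signal.

Electroporation could leave membranes leaky or unusually reactive. However, pores reseal within seconds to minutes, and surviving cells have a night in medium to recover. Both groups receive the same pulses, and subtracting the buffer response removes the shared effects of liquid addition, mechanical detachment and electrode drift. To erase the contrast, pulsing would have to create a lasting response specifically to S1, as large as the antibody-dependent one. There is little reason to expect that.

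Vero cells also carry ACE2, which binds S1. The final concentration of 2.5 µg/mL, roughly 30 nM, is enough to occupy some of it, so the antibody-free response need not be exactly zero. But S1 alone lacks the fusion machinery, and binding to ACE2 is not expected to produce a large potential change within ten minutes. Any such contribution, like protein adsorption to gold, should be present at both ends of the series.

The expectation is therefore little or no buffer-subtracted response at 0 µg/mL and a clearly larger change in potential at 10 µg/mL, with the difference attributable to antibody loading. The intermediate responses need not rise proportionally, because the signal may plateau early, and 10 µg/mL need not be the best loading. The plan can proceed as written, choosing the lowest concentration that gives a reproducible, near-maximal separation from the antibody-free cells.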